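Whose behaviour are you measuring, the protein's or the tag's? Catalytically dead Parkin barely collects on damaged mitochondria, yet does so visibly when joined to a tag that self-associates, probably because clusters grip better.

A rhodopsin that pumps protons under light can stop producing current when a fluorescent protein, or even a short epitope, is joined directly to its end. Whether it adds an ability or removes one, an attachment can reverse the verdict.

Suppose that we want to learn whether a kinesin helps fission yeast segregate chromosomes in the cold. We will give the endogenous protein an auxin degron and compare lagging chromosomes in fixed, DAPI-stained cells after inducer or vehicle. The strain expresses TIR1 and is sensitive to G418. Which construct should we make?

Our reference cells will carry whatever we attach, and extra material can interfere with a working surface. Like the rhodopsin, a fluorescent kinesin might be handicapped from the outset, so that chromosomes lag in both groups and its contribution is underestimated.

This is only a suspicion in yeast. In Toxoplasma, however, fluorescent degrons can wipe out an induced defect, probably through bulk, while degradation and other phenotypes look convincing. Start small, and still check.

1. Fuse just a linker, minimal degron and HA.
2. Select with a separately expressed G418 marker, and genotype.
3. Establish depletion by an HA immunoblot time course.
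4. Score parent and tagged strain in the cold, with and without inducer, three times. Without inducer, they should match.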